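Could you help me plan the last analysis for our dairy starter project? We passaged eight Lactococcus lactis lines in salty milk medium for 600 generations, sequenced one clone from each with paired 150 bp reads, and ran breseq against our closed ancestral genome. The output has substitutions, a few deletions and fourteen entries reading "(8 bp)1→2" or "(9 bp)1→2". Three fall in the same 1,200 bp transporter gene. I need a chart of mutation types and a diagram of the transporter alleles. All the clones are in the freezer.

Settle those fourteen entries first, because each may hide an entire insertion sequence (IS). Lactococci commonly carry active elements, many of which duplicate their target as they insert. Short reads cannot span an element, and its internal reads can map to copies elsewhere, so breseq may list just the duplication, with no element named. Taken literally, your table could understate the added DNA about a hundredfold.

1. Flag every short sequence going from one copy to two. Set aside changes in homopolymers or existing repeats, which usually reflect slippage.
2. Compare the lengths with the target duplications of your strain's elements. If these are unknown, look for lengths recurring at unrelated loci. Classify matches as probable IS insertions, including the apparently in-frame 9 bp calls.
3. Examine the raw reads, with their clipped ends and mates. At an insertion, the two flanks lead into opposite ends of an element. At a real tandem duplication, single reads contain both copies and unique sequence on either side.
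4. Amplify the three transporter sites and representatives of each length, using unique flanking primers and enough extension time for several kilobases. Run the ancestor alongside. An element typically adds 0.5–2 kb, occasionally over 3 kb, while a tandem duplication barely moves the band.
5. Sanger-sequence both ends of enlarged products for identity, orientation and flanking repeats. Repeat length cannot name the element.
6. Calculate each insertion allele as ancestral length + element length + one target length. An 800 bp element with an 8 bp target would make your gene 2,008 bp. Draw the gene as interrupted, with the element between the repeats.
7. In the chart, count each duplication and its associated junctions once, and shade confirmed and inferred insertions differently.

The evidence for this rule comes from one strain and an older breseq version, and its error rate is unknown. Your reads and gels will show how well it holds here.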